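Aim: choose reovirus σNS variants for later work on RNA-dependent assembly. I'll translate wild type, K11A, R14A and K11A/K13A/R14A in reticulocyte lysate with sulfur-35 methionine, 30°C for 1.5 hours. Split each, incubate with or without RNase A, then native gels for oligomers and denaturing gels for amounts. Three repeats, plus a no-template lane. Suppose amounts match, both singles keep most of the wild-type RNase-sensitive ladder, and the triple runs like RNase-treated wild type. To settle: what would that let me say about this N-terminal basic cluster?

Reticulocyte lysate yields roughly a few nanograms of protein per microlitre, or tens of nanomolar for 41 kDa σNS. Ribosomal, transfer and template RNA together are far more abundant, so RNA is unlikely to run out. Matched amounts also exclude poor synthesis or degradation as reasons for losing the ladder. Excess RNA could conceal a modest affinity loss, however, so the single mutants need not bind exactly like wild type.

The main alternative is that three alanines misfold the protein. To explain the result, damage would have to abolish the ladder while leaving a full-length, soluble species that migrates like RNA-free wild type. Gross misfolding would more likely give smears, material in the well or altered mobility. Lysine and arginine near a terminus are also usually exposed and contribute little to core packing. A local change remains possible, but general structural damage is unlikely.

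The result would support the conclusion that the basic cluster is collectively required for RNA-dependent higher-order assembly, most likely by contributing to RNA binding, while neither K11 nor R14 is individually essential. It would not prove direct RNA contact or distinguish cumulative charge loss from a particular need for K13, which would take a K13A mutant. The triple is a sensible assembly-defective variant to carry forward, with the singles as largely functional comparators.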